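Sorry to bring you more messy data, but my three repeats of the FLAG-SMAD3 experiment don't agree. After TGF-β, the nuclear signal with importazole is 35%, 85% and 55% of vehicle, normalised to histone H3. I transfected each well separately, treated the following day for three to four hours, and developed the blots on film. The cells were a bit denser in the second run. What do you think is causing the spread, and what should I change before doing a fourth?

The likeliest cause is transfecting each well separately. H3 corrects for nuclear loading but not for how much FLAG-SMAD3 each well made, and that can easily vary enough to give your spread. Film probably adds to it, because its narrow linear range distorts ratios. Density comes third: crowded cells can respond less to TGF-β, which could explain the 85%. All three runs go in the same direction, so the effect may well be real. However, importazole can lower total levels of a transiently expressed protein within hours, exaggerating an import block. This varies between proteins and labs, so check drug against vehicle in whole lysate.

If you have leftovers, rerun all three experiments with their inputs or cytoplasmic fractions. If correcting for total FLAG pulls the values together, blame expression. If digital imaging alone does it, blame the film. Weak phospho-SMAD3 relative to FLAG in the second vehicle sample would point to density.

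For the fourth run, I would make these changes:

- Transfect one dish, split it into wells the next morning, and treat a day later. Keep the DNA low, since excess SMAD3 enters the nucleus without ligand.
- Seed counted cells to reach 60 to 70% confluence at treatment.
- Fix the timing, for example three hours of importazole in 0.5% serum, with 2 to 5 ng/ml TGF-β from a fresh aliquot for the last hour.
- Include vehicle and drug wells without TGF-β, so you can see the induction you are inhibiting.
- Save 10% of each sample before fractionating, and infer impaired import only if nuclear FLAG falls proportionally more than total FLAG. A non-nuclear FLAG protein with the same promoter, treated in parallel, gives a rough guide to any general decline. Keep H3 for loading and add tubulin to catch cytoplasmic carryover.
- Use a digital imager, with a twofold dilution series to check linearity. If film is all you have, quantify only bands within that series' linear range.

Plan on three runs with this protocol and treat the earlier ones as pilots. If the spread persists, stain for endogenous SMAD2/3 in untransfected cells and measure nuclear to cytoplasmic ratios in at least 100 cells per condition, which avoids transfection, fractionation and film altogether.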